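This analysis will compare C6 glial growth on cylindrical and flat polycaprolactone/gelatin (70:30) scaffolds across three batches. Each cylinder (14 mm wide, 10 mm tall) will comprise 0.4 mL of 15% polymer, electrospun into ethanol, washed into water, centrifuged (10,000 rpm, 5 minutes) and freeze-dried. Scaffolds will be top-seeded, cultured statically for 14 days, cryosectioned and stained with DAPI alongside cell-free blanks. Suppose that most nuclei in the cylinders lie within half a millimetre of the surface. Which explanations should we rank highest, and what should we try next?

Let's follow a C6 cell. We land on top, wick inward with the droplet, snag on fibres and attach within hours. Has centrifugation closed the way down? With 60 mg of polymer in about 1.5 mL, porosity is roughly 97%, so wholesale compaction is unlikely, although narrow gaps or a denser skin could still trap our nucleus.

Over the following days we divide, and our neighbours consume the oxygen arriving through still medium. Once we are crowded, supply fades over roughly a few hundred micrometres. Deeper down we would stall or die, perhaps leaving no nucleus by day 14, so DAPI cannot show whether we never arrived or failed to persist.

We should therefore rank shallow seeding with limited migration first, closely followed by oxygen and nutrient limitation. A cap only on top favours the former, while a rim along all exposed faces suggests the latter contributes. Next, we section through the centre on days 1, 7 and 14, adding pimonidazole and a death marker, and compare top seeding with core injection under static and perfused culture. If injected cells thrive statically, entry was the barrier and we need better seeding or larger pores. If they need perfusion, supply is limiting.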